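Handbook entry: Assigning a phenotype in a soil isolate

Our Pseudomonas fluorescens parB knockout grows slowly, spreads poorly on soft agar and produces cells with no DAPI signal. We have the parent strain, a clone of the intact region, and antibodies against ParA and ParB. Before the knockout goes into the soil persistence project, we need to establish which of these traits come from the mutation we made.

Make repair of the native locus your main test. In P. aeruginosa, a parB mutant carrying an integrated wild-type copy can show normal-looking ParA and ParB bands and still missegregate chromosomes and move poorly. Sensitivity to protein balance is the likely, unproven reason. The evidence is limited to one allele and background, so step 3 checks whether our species behaves similarly.

1. Build the wild-type construct for complete allelic exchange, with homology on both sides of the lesion and a counterselectable marker such as sacB. The first crossover leaves a duplication that may remain defective, so you need a way to remove it.

2. Save the integrant, then select the second crossover on sucrose. Confirm by PCR and sequencing that the vector, duplication and mutant allele are gone, because excision can also regenerate the knockout.

3. Grow parent, knockout, integrant and revertant in one medium and sample at one growth phase. Either variable can shift anucleate frequency roughly twofold and mimic partial rescue.

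4. Count about 1,000 cells to detect a defect of a few percent, and at least 5,000 to support full rescue. Zero anucleate cells among N gives a 95% upper bound of about 3/N, or 0.06% for 5,000.

5. Score swimming and swarming separately wherever the parent performs them, since better growth does not establish their recovery.

6. Blot for both proteins and compare ParB immunofluorescence with the parent's. A blot averages over cells and cannot show whether foci are correctly placed.

7. Base the conclusion on the revertant. Recovery maps a trait to the replaced region even if the integrant failed. Persistence in a verified revertant is the main reason to seek secondary mutations.

8. Before crediting ParB alone, consider neighboring genes and ParA loss, which repair also corrects. Compare a partial deletion that preserves ParA. Retaining ParB's first 90 residues can do this in P. aeruginosa, but verify it here by blotting.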